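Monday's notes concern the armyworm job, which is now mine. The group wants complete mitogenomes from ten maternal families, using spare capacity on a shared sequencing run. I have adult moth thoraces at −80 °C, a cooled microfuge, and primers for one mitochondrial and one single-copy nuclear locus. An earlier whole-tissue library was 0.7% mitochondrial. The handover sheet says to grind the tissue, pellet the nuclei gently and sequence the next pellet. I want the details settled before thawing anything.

The weak point is "the next pellet". A gentle spin leaves a lot of nuclear DNA floating in moth thorax homogenate, possibly as small or broken nuclei, though that explanation is untested. If I followed it with 6,000 × g and sequenced the sediment, I should expect no gain over whole tissue. I need to get that material out of the way and harvest from the liquid above it.

I'll begin with three sibling thoraces, Dounced in 1 mL of chilled 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl at pH 7.8. Some homogenate gets saved for comparison. The centrifuge stays at 4 °C, with 10 minutes per run.

After removing cuticle at 1,000 × g, I'll split the liquid four ways for spins at 2,000, 4,000, 6,000 and 8,000 × g. Each supernatant then goes into a clean tube for 13,000 × g. I'll label those tubes beforehand so that I don't pour anything away from habit. My bet is on 6,000 × g, since gentler spins tend to separate poorly and harder ones also sediment mitochondria. Support for that setting is limited to one species, however.

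Next I'll extract the saved homogenate and both pellets from every branch, then amplify both loci by qPCR. Subtracting mitochondrial Ct from nuclear Ct gives ΔCt, and enrichment is E = 2^(fraction ΔCt − homogenate ΔCt). The middle pellet might even fall below E = 1, although actual depletion is much less certain than its inferiority to the final pellet.

Whichever branch gives the highest final E with enough DNA for a library becomes my protocol for all ten families. My forecast for the read fraction is 0.007E/(0.993 + 0.007E). That could be optimistic, so I'll sequence one library lightly before claiming space on the run. Something like a quarter of reads would be a good outcome.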